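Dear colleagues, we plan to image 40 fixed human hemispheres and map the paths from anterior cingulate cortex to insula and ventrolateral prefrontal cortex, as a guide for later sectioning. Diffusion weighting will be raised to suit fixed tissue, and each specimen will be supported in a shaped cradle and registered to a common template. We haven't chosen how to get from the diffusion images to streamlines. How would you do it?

Slow diffusion after fixation is what most people would query, and your stronger weighting already allows for it. Our choice would turn on the geometry, since you want sparse fibres that run at right angles to dense ones. An algorithm that steps along the most prominent orientation tends to leave the sparse fibres at the intersection, and making it probabilistic doesn't ensure that it gets through.

In living people, large anterior–posterior bundles in deep frontal white matter often defeat tracking of just these connections. Your specimens contain the same bundles, so your map might omit the tissue most worth sectioning. Fixation and different weighting could alter the effect, which makes a trial run necessary.

Begin with constant-solid-angle orientation functions and anatomically constrained tracking. If lateral routes appear reliably, stop there. If they are rare and the intervening orientations run mainly forward and backward, mask the white matter in a cube at the front tip of the cingulate sulcus, above the orbitofrontal cortex. Sample the aligned specimens along a few hundred common directions. Within the mask, divide each amplitude by the across-specimen standard deviation for that voxel and direction, and repeat the tracking unchanged.

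Use probabilistic runs for density and deterministic ones for viewing the turn through the extreme capsule. Support for this correction comes from one living cohort and doesn't cover multi-tissue deconvolution, so compare the paths with macaque tracing before you cut.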